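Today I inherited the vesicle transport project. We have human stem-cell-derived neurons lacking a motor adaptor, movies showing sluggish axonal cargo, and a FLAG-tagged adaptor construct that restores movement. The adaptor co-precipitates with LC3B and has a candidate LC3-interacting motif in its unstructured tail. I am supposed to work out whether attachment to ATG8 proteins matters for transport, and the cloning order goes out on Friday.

My instinct is two alanines and an LC3B blot. But what would normal transport mean then? The mutant might still hold on through the GABARAPs.

I'll therefore also order a deletion spanning −1 to +8, counting from the core's aromatic residue. I'll compare both mutants with wild type against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, then film both. Neither gets labeled binding-deficient until every wild-type interaction drops strongly. Those boundaries have little precedent, so my blots must validate them. If the alanines suffice throughout, I'll favor that smaller change.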